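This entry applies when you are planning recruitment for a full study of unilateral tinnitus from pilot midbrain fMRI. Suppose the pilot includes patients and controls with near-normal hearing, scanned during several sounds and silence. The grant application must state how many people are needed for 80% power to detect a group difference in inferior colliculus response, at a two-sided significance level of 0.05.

Calculate the sample size under two outlines and two voxel rules. A patient excess seen with individual outlines and per-condition voxels may lose significance with a template and fixed voxels, so one pilot estimate is a fragile basis for recruitment.

1. Obtain template outlines and individual ones drawn blind to group. Start here because the boundary probably has the greater effect.
2. In each, select the top 10% of voxels by the person's F-test of all sounds against silence, and analyse percent signal change with the same model. This isolates the outline's contribution.
3. Repeat within each outline using per-condition selection. This isolates the voxel rule's contribution.
4. Tabulate each group difference D, its confidence interval and the pooled standard deviation s. Power depends on D/s, so a change in significance alone tells you little.
5. Compute roughly n = 16(s/D)² per group. Halving D/s quadruples recruitment, so modest disagreements are costly.
6. Show every version in the application, marking conflicting or imprecise estimates as provisional. Because the final claim must survive all four analyses, budget for at least the largest n.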